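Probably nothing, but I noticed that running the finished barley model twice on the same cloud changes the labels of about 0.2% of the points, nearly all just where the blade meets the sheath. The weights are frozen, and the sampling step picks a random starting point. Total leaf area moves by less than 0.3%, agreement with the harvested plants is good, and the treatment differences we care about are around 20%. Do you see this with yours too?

That's normal for networks with random sampling, and it's nothing to worry about. A different starting point selects a slightly different subset of the cloud, so each point is judged with slightly different neighbours even though the weights are frozen. Where blade grades into sheath, the two classes are nearly tied, and a small nudge flips the label.

Your leaf area moves by less than 0.3%, against treatment differences of around 20%, and it agrees with the harvested plants. I'd use the model as it stands.

If you'd like repeatable output, fix the random seed before each cloud, so that processing order doesn't matter. A few labels may still flip because some GPU operations aren't deterministic, which is equally harmless. Note the variation in your methods and carry on with the analysis.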